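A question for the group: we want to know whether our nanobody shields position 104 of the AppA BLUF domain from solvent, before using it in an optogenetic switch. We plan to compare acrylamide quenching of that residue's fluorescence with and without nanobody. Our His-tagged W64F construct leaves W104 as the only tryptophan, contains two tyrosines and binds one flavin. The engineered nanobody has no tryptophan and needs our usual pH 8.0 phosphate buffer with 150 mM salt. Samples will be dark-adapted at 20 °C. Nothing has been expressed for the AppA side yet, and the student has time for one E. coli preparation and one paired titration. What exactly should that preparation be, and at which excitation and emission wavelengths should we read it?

With W104 as the only tryptophan in either protein, the obvious preparation is ordinary W64F, excited at 295 nm and read near 340 nm. That assumes the light collected there comes overwhelmingly from W104.

If a careful titration gave the wrong answer, the likeliest reason would be that something else was emitting. W104 lies close to the flavin, so energy transfer should make it dim. Tyrosine is normally negligible at 295 nm, but hydrogen bonding or ionisation shifts its absorption redwards, and tyrosinate emits near 340 nm. AppA has a hydrogen-bonded tyrosine beside the flavin, phosphate at pH 8.0 can accept protons from excited tyrosines, and the nanobody presumably adds its own tyrosines to just one half of the comparison. Against a weak signal, that is a serious risk. Protection of an AppA tyrosine could resemble protection of W104, and no nanobody blank would correct it.

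The buffer is fixed, and there is no second preparation for a tryptophan-free control. However, the fluorophore can still be changed. Incorporating 7-azatryptophan allows redder excitation and emission, largely avoiding tyrosinate and also acrylamide absorption. It may lower yield, fluoresces weakly in water and could perturb local packing, but replacing one ring CH with nitrogen seems a smaller gamble than an unassignable signal.

Incomplete incorporation matters little, since ordinary tryptophan is barely excited there. Flavin emits much further to the red, and brief, weak illumination should limit photoconversion.

The student should express His-tagged W64F in a tryptophan-auxotrophic E. coli strain, exchanging into tryptophan-free minimal medium with 7-azatryptophan before induction, and purify the flavin-loaded protein. The paired titration should use excitation at 310 nm and emission at 390 nm, with saturating nanobody. My two precautions are subtracting matched blanks, including nanobody, and confirming by gel filtration that the labelled domain still binds it. I am moderately confident in this choice, with brightness my main doubt.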